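A bright rim, a micrometre or two wide, outlines the underside of a cell in lifetime maps of the tension probe Flipper-TR. It suggests that protrusion is stretching the membrane, yet retracting edges have it too. Probably the optical slice catches free membrane curving upward, which reads higher than membrane stuck to glass.

Now take purified photosystems. Loose carotenoid pigment travels with them in unequal amounts, so subtracting wild-type from mutant spectra suggests that built-in pigments have changed. Another gentle density gradient removes the hangers-on. In both cases, something adjacent is credited to the structure being measured.

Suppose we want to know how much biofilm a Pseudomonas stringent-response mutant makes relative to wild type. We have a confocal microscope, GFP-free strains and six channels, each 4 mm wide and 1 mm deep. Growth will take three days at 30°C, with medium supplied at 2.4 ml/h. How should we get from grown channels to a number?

Our structure is the biofilm, and our adjacent material is whatever has settled on the glass. This flow gives only about 1 mPa of shear, so loose cells can stay and be stained. They matter most in the sparse strain: if it reads 20% of wild type and half is loose, a tenfold defect looks fivefold.

We can remove our extra material, as the pigment chemists do. Using spare wild-type channels, step up the flow until drifting cells disappear and biomass plateaus without tearing. Flush all channels identically with warm medium, viewing the same fields by transmitted light before and after. Then restore the growth flow, add SYTO 9 and propidium iodide, and report as biofilm the clumps that are both retained and viable.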